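Molecules reuse their parts, so disabling one function often disables another. Immunologists encounter this when they plug a hole in HIV's sugar coating to identify antibodies aimed there. One plugging mutation also stops antibodies aimed next door, making the hole seem a more popular target than it is.

Enzyme designers encounter it when they replace the front end of trypsin's precursor with a new activation site. Yield and activity drop, possibly because the old piece also helped the protein fold, and the new site looks undeservedly poor.

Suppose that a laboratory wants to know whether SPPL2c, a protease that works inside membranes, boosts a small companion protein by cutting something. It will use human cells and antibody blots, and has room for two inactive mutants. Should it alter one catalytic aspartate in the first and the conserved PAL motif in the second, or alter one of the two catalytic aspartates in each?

Any of these edits might break something extra, and edits to the same machinery can share a side effect. Here the aspartates are the intended target, and the function next door is holding the companion. Two aspartate mutants could agree convincingly, and wrongly, that cutting is essential.

Take the first option, because SPPL2c can need both aspartates to bind and protect an uncut partner, whereas a PAL mutation can stop cleavage and spare protection. Confirm normal expression and location, and inactivity against a known substrate. Measure binding too, by co-immunoprecipitation, since partners may differ. If the PAL mutant still boosts the companion, cutting is not required.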